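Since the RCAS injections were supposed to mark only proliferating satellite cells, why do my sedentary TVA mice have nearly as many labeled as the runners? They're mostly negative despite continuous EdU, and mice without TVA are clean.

Most likely RCAS is labeling satellite cells that haven't divided. Avian retroviruses prefer cycling cells but, unlike MLV, can infect nondividing ones at lower efficiency, so repeated doses of concentrated stock can label satellite cells even in resting muscle. This varies between labs, so confirm it in your mice. Your clean controls show that labeling requires TVA, but don't test whether it requires division.

I'd consider these in order:

1. Quiescent cells are being infected, which explains both the similar groups and the missing EdU. Sort labeled cells and test for integrated provirus, and stain tissue a few days after injection. Pax7-positive, reporter-positive cells lacking Ki67 and MyoD would support this, provided EdU covered the whole dosing period, since cells can divide and return to rest.

2. EdU is missing divisions, perhaps from growth or needle injury in both groups. Check gut from the same mice and satellite cells from an injured muscle on the same regimen. If those are weak, use fresh click reagents and 0.5 to 1 mg/mL EdU in the water, starting before injection and replacing it every two to three days.

3. The signal comes from the TVA line itself, since some alleles carry a fluorescent marker. One uninjected TVA mouse will settle that.

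The quickest first check is whether total satellite cells show more EdU in runners than in sedentary mice. If they do, and uninjected mice are clean, stop treating RCAS labeling alone as evidence of proliferation. Score reporter and EdU double positives, or switch to an EnvA-pseudotyped MLV vector, which requires mitosis.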